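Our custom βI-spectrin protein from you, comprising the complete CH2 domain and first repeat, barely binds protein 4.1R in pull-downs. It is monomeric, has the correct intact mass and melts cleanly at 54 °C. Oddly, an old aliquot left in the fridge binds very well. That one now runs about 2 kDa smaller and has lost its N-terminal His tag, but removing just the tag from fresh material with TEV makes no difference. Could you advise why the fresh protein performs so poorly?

The fresh protein is most likely correctly folded but autoinhibited. The first helix of βI-spectrin CH2 can mask its 4.1R site, and removing it is known to expose binding. Proteolysis in the fridge probably removed the tag and cut into that helix, whereas TEV leaves the helix intact.

We suggest the following:

1. Measure the old aliquot's intact mass, ideally with N-terminal sequencing, to locate the cut. A gel estimate is too rough to show how much was lost beyond the tag. Freeze the remainder now to stop further clipping.
2. Have the construct remade with that start, or without roughly the first 20 residues of CH2. Compare it with the fresh, TEV-cleaved and old proteins at equal concentrations, including a beads-only control. Recheck its melt and size-exclusion profile, as trimming may destabilise it.
3. If you need the intact domain, try adding PIP2 liposomes, which enhance 4.1R binding to the spectrin N-terminal region. Include lipid without PIP2 as a control, and minimise detergent.

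If the cut lies entirely within the tag or linker, the likelier explanation is that the aged protein has become sticky through aggregation or oxidation. Spin it hard, add fresh reducing agent and retest the monomer peak. Binding that disappears, or also occurs with an unrelated bait, would point to that artefact.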